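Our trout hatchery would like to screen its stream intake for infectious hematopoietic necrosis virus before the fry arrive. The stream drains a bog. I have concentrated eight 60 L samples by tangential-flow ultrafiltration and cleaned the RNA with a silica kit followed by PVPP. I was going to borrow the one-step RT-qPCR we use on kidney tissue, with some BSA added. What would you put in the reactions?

I would use 25 ng/µL T4 gene 32 protein together with 400 ng/µL non-acetylated BSA, as final concentrations in samples and standards alike. Your target is RNA, and bog humics left after cleanup can block its detection. BSA by itself may shift Ct by one cycle or less, while gene 32 protein can bring it forward by five or more. Experience elsewhere is uneven, so confirm this for your fish virus: spike its RNA into extracts and pure water, and run both mixes in triplicate. Any sample still lagging by over two cycles needs dilution or further cleanup before a negative counts.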